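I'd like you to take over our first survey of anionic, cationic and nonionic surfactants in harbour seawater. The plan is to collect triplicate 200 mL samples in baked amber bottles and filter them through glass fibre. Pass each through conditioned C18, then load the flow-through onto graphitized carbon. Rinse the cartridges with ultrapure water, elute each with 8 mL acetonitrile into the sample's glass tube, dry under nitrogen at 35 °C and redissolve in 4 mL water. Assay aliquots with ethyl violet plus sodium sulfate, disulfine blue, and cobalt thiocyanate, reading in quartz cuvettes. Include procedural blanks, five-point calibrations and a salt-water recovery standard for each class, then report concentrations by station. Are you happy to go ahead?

Some of the obvious threats are handled well. Baked glass and procedural blanks address detergent contamination, and rinsing the cartridges should remove most of the salt that would disturb the dye assays. Drying at 35 °C is unlikely to lose much of these involatile compounds. Filtration removes particle-bound material, so the results will describe the dissolved fraction.

Recovery is less certain. Cationics stick to glass and residual silanols, while graphitized carbon can hold sulfonates strongly, and neat acetonitrile may release neither completely. The fiftyfold concentration may also leave nonionics below the reach of cobalt thiocyanate. However, your recovery standards and calibrations should expose these weaknesses, provided the standards pass through the whole procedure at realistic concentrations.

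The problem they could miss arises because all classes end up in one tube. Anionic and cationic surfactants form tight ion pairs, particularly once concentrated, dried and returned to water. Some may remain on the glass, and what dissolves can still escape measurement, because ethyl violet and disulfine blue work by pairing with those same surfactants. Each dye must compete with the oppositely charged surfactant. Anionics will probably be in excess in a harbour, so cationics could appear absent while anionics read somewhat low. Sodium sulfate aids dye extraction but cannot be relied on to prevent this competition. Separate standards for each class could all recover well, and differences between stations could still reflect changing masking.

I would take this on with two changes before collecting the survey samples. First, separate the classes by ion exchange while the extract is still in organic solvent, then dry and assay the fractions individually. Second, validate the whole procedure with mixed spikes in harbour water, including a realistic anionic excess, and report only classes that recover acceptably. I am fairly confident that masking is a real risk, though its size depends on your mixtures.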